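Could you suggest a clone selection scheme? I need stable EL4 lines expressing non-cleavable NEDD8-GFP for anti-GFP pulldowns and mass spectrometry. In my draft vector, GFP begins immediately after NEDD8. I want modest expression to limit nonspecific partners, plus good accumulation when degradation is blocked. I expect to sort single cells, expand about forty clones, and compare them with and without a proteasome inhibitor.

The usual first move would be to keep faint clones that brighten well with inhibitor. With your draft vector, that misjudges both properties you want. The direct fusion is dim in EL4, so a faint clone can contain considerable bait. Accumulating protein also yields only around a fifth of the fluorescence you would expect, and proteasome inhibition barely shifts the peak. Your pulldown depends on the protein actually present.

1. Change the vector before making lines. Place the eight-residue spacer SIINFEKL between NEDD8 and GFP. The bait remains short-lived, but gives a much bigger fluorescence rise when MLN7243 blocks ubiquitination. Other linkers have not been shown to do this. Label the lines as carrying an ovalbumin T-cell epitope, in case anyone borrows them for immunology.

2. Test the pool before sorting. Alongside it, grow EL4 cells expressing a reliably fluorescent, destabilized GFP that is cleared through ubiquitination. Expose both to DMSO or 10 µM MLN7243 for 3 h.

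3. Run half of each sample on the cytometer and half on an anti-GFP blot, keeping bands in the linear range. Look for full-length bait at about 36 kDa. A band at about 28 kDa indicates free GFP, which your beads would also capture.

4. For each reporter, divide the drug-induced fluorescence increase by the protein increase. If full-length bait builds up and the two values are close, use flow to shortlist clones. If yours is severalfold lower or mostly cleaved, work from blots while revising the junction.

5. Blot clones that seem unresponsive to the proteasome inhibitor before discarding them. The evidence for the spacer comes from blocking ubiquitination, and may not carry over to your drug.

Order the spacer vector now, and freeze down the clones whose blots show modest, intact bait that rises clearly on treatment.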